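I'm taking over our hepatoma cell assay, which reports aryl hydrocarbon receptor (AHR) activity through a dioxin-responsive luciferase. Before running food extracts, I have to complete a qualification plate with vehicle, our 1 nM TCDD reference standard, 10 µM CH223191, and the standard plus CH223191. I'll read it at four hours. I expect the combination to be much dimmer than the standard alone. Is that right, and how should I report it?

Light in this assay comes from ligand-activated AHR, and how far CH223191 dims it depends on the ligand. Some agonists, notably SU5416, largely escape it while still acting through AHR, although reports are mixed. Your agonist is TCDD, which CH223191 does inhibit, so go ahead and expect a strong drop.

Report the retained fraction as (combination − antagonist alone) / (TCDD alone − vehicle), with a confidence interval from independent runs. The plate itself checks blockade in your cells. If the signal stays high, troubleshoot the antagonist stock, dosing and assay.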